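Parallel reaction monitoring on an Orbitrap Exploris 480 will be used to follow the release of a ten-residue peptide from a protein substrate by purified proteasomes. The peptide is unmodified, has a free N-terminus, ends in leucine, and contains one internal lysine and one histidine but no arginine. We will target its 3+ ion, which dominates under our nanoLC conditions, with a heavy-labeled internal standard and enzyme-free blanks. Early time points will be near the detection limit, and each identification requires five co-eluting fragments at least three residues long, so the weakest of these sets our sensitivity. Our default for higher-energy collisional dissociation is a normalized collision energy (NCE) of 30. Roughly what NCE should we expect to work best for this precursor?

The best energy depends on how easily this ion breaks and on which fragments you need to survive. Your peptide has three basic sites, the N-terminus, lysine and histidine, and carries three protons. That might suggest that every proton is tied down, but there is no arginine to hold one tightly, and three charges within ten residues repel each other strongly. At least one proton should move readily onto the backbone, making cleavage easy.

The instrument's normalization does adjust for m/z and charge, so it could seem that 30 already allows for this. However, it knows nothing about sequence or proton mobility, and that default mainly suits tryptic peptides, often doubly charged with a strongly basic C-terminal residue. Your precursor should fragment well below it.

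Next comes your identification rule. Once the precursor is mostly consumed, extra energy breaks the longer b and y ions into short pieces, internal fragments and immonium ions, with histidine and leucine both providing ready routes to the last of these. A spectrum at 30 could look rich while the fifth-best qualifying fragment has become weak. The heavy standard and blanks help with identity, quantification and background, but cannot recover that lost signal.

Going too low also has a cost, since the precursor may remain intact or yield only one or two favored cleavages. You need enough energy to open five useful channels, which I would expect in the high teens to low twenties. The exact position depends on the sequence, particularly any proline, so it is worth one short measurement with the standard you already have.

I would expect an NCE of about 20 to work best. Run the heavy peptide from 14 to 30 in steps of two, including multiply charged fragments in the analysis, and fix the setting for both light and heavy forms where the fifth-strongest clean fragment of at least three residues has the best signal-to-noise ratio.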